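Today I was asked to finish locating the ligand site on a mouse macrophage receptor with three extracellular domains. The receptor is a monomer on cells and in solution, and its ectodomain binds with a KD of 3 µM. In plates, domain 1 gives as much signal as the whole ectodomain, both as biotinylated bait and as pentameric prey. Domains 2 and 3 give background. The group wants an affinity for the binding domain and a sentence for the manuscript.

The usual course is to confirm only the plate hits by surface plasmon resonance (SPR), and its weakness is that it can throw away the right domain. That concern arises when a homodimer is cut up and its fragments go silent in plates, possibly because they no longer pair. The evidence is slim, but in that situation I would put every negative on the chip. This receptor is a monomer, so there was no dimer to lose, and domain 1 already reproduces the intact signal. I can simply confirm the hit.

1. I will capture about 150 response units of biotinylated tag-only reference on a streptavidin chip. Domain 1 and the whole ectodomain each get their own surface, loaded to 150 × construct mass / reference mass.
2. I will gel-filter monomeric ligand immediately before the run, because multimers would make binding look too tight.
3. I will inject a series from 0.3 to 30 µM, using 20 µl/min for equilibrium and 100 µl/min for kinetics.
4. After subtracting the reference, I will fit the plateaus to R = Rmax × C / (KD + C), with C as ligand concentration. I will compare KD and dissociation rate between the two surfaces.
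5. I will check fitted Rmax against captured response × ligand mass / construct mass. A shortfall with a normal KD would suggest that only part of the captured protein is active.
6. I will make sure that duplicate injections overlay after regeneration, then repeat the measurement with independently prepared proteins.

If domain 1 binds specifically and saturably with about the intact affinity, the manuscript can give its KD and say that it contains the main site. For domains 2 and 3, I will write that binding was not detected in the plate assay. Answering this question does not require chip time or new constructs for either.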